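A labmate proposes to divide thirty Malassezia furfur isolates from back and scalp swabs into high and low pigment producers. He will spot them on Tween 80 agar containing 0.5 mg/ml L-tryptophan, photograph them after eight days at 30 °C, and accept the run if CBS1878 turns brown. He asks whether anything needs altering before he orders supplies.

Browning reflects the medium as well as the isolate's ability to convert tryptophan. On his agar and dose, CBS14141 would look weak, although it browns dose-dependently on peptone-free modified Dixon or minimal agar. CBS1878 browns on all three, so his run could pass with false low producers in it.

He should order ingredients for either of those two media, keep his dose and temperature, and score every isolate against its own tryptophan-free plate on days 4 and 8. No pale isolate should join the low group on Tween 80 evidence alone.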